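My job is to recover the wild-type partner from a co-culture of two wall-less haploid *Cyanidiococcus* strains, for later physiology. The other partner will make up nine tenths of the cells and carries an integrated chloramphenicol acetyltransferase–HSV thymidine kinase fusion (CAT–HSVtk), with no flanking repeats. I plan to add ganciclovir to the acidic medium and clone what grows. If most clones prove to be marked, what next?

I needn't worry about the marker looping out and disguising its strain as wild type, since there are no repeats to recombine.

I am, however, rescuing a minority by killing a majority, with a drug whose reputation comes from other species. Sensitivity doesn't reliably follow a marker across genera, and a majority that is only slowed can remain the majority.

Ganciclovir, though useful in *Galdieria*, hardly checks CAT–HSVtk *Cyanidiococcus*, and the reason is unknown. I'd recover mainly the wrong partner and might think the wild type had died out.

I'll switch to 5-fluoro-2′-deoxyuridine at 10 µg/mL, without chloramphenicol. It kills most marked cells within seven days and spares wild type. That knowledge comes from marker removal, so I'll check my use by growing each pure strain and the mixture with and without drug. The three-week wait for rare recombinants may not apply to my plentiful wild type. I'll inspect on day 7, clone survivors as they grow, and keep those that are cassette-negative by PCR and chloramphenicol-sensitive.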